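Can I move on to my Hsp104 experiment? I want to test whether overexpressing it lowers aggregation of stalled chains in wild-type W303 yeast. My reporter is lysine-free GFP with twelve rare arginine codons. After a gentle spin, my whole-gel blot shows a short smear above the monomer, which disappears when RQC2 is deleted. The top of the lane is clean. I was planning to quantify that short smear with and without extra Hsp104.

The usual move is to strip GFP of lysines and treat tailing as aggregation, but your short smear demonstrates only CAT tails. Lysine-free GFP accumulates poorly, so you may have no detectable aggregate for Hsp104 to reduce.

Rebuild with HA-tagged, lysine-free Protein A ZZ, which remains abundant, and stall it on a hammerhead-cleaved mRNA. Adopt both changes, as their separate effects are unknown. Make sure stop-codon controls with and without lysines give comparable bands. Test Hsp104 only once control cells show a much slower, Rqc2-dependent smear, and quantify that.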